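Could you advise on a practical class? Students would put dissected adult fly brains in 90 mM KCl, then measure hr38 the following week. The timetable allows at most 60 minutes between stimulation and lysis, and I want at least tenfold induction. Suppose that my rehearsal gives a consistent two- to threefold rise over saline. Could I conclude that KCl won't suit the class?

You would be judging at one early cutoff, which can make a slow response seem a feeble one. That does happen with KCl: it induces activity genes later than optogenetic firing, and normally calls for a harvest at about 90 minutes.

But the cutoff misleads only if you draw conclusions about what the brains can eventually do. You are asking what they deliver within an hour, and anything they make afterwards is of no use to your students.

So yes, that result would rule KCl out for this class, with no longer incubation needed. Rehearse at 60 minutes against time-matched saline, just as the students would, and decide on that figure.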